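Rising fluorescence is meant to report crosslinking in gels of silk and tissue matrix. But the matrix's native glow dips when the crosslinking reagents arrive, possibly from oxidation, so subtracting the initial reading undercounts the reaction.

Similarly, a shortened fluorescence lifetime is meant to report contact between tagged proteins. The inhibitor dynasore adds its own quickly decaying light to the same channel, imitating contact. Both readouts include an emitter that the analysis ignores.

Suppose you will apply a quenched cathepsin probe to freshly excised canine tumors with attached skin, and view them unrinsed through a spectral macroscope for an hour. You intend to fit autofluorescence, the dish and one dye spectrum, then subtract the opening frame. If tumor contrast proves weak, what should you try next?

| Role | Gel | Cells | Specimen |
|---|---|---|---|
| Wanted light | Crosslinks | Protein tag | Activated probe |
| Ignored light | Matrix | Drug | Intact probe |
| Error | Rise hidden | Interaction invented | Rise hidden by drainage, or invented by pooling |

Weak contrast might thus lead you to reject a working probe. Unlike the drug, this emitter cannot be swapped out, since it supplies your signal. However, intact probe can have its own spectrum, as one Cy5 probe does. Test yours:

- Record intact probe on skin immediately after application.
- Record activated probe on tumor at maximum activation.
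- Subtract each site's pre-probe autofluorescence.
- If the normalized spectra differ more than replicates, unmix them separately, alongside tissue and dish. Skin should fall in the intact channel while tumor rises in the activated one.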